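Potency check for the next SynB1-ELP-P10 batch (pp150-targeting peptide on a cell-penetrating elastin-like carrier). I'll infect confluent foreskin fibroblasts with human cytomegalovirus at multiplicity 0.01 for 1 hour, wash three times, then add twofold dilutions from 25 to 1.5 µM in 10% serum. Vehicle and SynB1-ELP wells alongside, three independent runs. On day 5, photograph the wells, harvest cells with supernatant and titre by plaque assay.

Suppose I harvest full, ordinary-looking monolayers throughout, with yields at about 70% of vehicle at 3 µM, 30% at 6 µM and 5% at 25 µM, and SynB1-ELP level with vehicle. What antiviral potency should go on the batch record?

I'll start with where the curve crosses half of the vehicle yield. With 70% at 3 µM and 30% at 6 µM, logarithmic interpolation puts it at about 4.2 µM, well inside the tested range. The fall to 5% at 25 µM shows that inhibition continues well beyond the midpoint.

Could the yield be falling because I'm losing host cells? A 70% reduction at 6 µM would need substantial cell loss or impairment, yet the monolayers are full and look normal even at four times that dose. Photographs can't exclude subtle metabolic effects, but the inactive SynB1-ELP control also argues against general damage from the cell-penetrating carrier.

Next I wonder whether anything runs out. At a multiplicity of 0.01, with a replication cycle of roughly three to four days, day 5 captures the first burst and early spread. Most cells remain uninfected, which fits their appearance and means that the vehicle yield isn't capped by a shortage of cells. As for peptide, 4 µM in an assumed 0.5 mL is roughly 10^15 molecules for about 10^5 cells, so binding to pp150 won't exhaust it. Some may degrade in serum, but that is part of potency under this protocol.

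Finally, I'll carry some compound into the plaque assay with the harvest. Even a tenfold dilution takes 6 µM down to 0.6 µM, well below the active range, and further dilution and the overlay reduce it again. That can't plausibly create the midpoint I see.

I'd record an IC50 of about 4 µM for reduction of infectious HCMV yield, replacing that interpolation with the fitted value and interval from the three runs. I'd specify foreskin fibroblasts, multiplicity 0.01, treatment after adsorption, 10% serum and day 5 harvest, and note about 95% inhibition at 25 µM, no carrier effect and no visible cytotoxicity.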